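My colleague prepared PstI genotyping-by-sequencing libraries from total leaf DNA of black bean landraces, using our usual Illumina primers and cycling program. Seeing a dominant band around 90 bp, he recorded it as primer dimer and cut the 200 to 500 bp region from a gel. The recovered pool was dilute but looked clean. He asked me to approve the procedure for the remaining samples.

I would revise it first. Gel selection hides any short product without identifying it or stopping its competition during PCR. In these bean libraries, the likeliest source is mitochondrial DNA, apparently primed through partial Illumina primer matches. He should suspend ground leaf in buffer with 0.5% Triton X-100, centrifuge for 10 minutes at 200 g and discard the organelle DNA with the supernatant. Libraries made from the nuclear pellet should then undergo two-step PCR at 95°C and 72°C. I would approve once the band fades before any gel cut.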